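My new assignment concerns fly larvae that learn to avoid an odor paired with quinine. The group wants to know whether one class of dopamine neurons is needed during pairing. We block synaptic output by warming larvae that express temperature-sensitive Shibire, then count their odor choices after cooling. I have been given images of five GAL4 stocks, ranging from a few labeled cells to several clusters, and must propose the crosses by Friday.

Standard practice is to cross only the sparsest stock, but that could hide a real contribution if parallel neurons carry the teaching signal. I want a wider driver in the plan too, one that labels my cells in practically every larva.

For each stock I will compare paired and unpaired training, warm and cool, always testing cool. Larvae must learn when trained cool, and warmth must leave odor responses and parental controls intact.

Should the wide driver block learning, I will exempt my cells from the block by expressing GAL80 in them through LexA. That is the cross that answers the question. If warm-trained larvae learn again while the other clusters remain blocked, my cells belong to the responsible circuit. A fluorescent reporter must confirm that suppression is confined to them.

Normal learning in the sparse stock would not overturn that rescue. It could mean compensation or just too little Shibire. I am borrowing this logic from limited worm evidence, so I will pilot it before scaling up.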